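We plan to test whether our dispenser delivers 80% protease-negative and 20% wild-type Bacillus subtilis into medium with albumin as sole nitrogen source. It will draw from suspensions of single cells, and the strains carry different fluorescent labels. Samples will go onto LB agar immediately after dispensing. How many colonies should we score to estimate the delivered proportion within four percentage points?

Chains would bias colony counts, but you are dispensing single cells. The recipe also has many consumers depending on a few enzyme makers, who can then fail to multiply, probably because their food is taken. With Bacillus on protein, your ratio can halt both strains. Other systems give mixed results, so a yield experiment would need checking across ratios and substrate levels, each taken to plateau.

That suppression needs time in the albumin medium, though. Your samples leave at once, for agar that feeds both strains, and nothing that happens later in the wells can change their counts. Use the ordinary binomial calculation: 1.96² × 0.8 × 0.2 / 0.04² is about 384. Score 400 colonies per sample for 95% confidence.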